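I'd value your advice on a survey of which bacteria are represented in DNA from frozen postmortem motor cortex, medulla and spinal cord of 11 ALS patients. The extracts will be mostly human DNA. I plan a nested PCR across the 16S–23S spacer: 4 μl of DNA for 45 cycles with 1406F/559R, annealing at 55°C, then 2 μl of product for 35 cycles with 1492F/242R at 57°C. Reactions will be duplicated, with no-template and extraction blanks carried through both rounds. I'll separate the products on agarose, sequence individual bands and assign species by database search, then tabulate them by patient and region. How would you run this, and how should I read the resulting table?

I'd run it as a detection screen and read the table as a partial list of bacterial sequences these primers recovered. It won't give you the composition of the tissue, and an empty cell won't mean a species is absent.

My first thought is whether primer preference is strong enough to matter, and here I think it is. A template has to match four primers, and the 23S sites are not equally conserved across bacteria. Spacer length also varies, with shorter products favored. Even a 10% advantage per cycle gives roughly a 45-fold difference over 40 cycles, and then you sequence only the visible bands. Duplicates share that bias, and blanks can't reveal what you missed. So I'd check primer coverage against a database, put a dilute mock community in human DNA through both rounds, and sequence a separate short 16S amplicon from the same extracts.

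Bias can't invent a species, but 80 cycles will readily amplify stray DNA. I'd keep the two rounds physically apart, sequence every band in the blanks, and count only taxa found in both duplicates and absent from those blanks. I'd also discard human matches, clone mixed bands, and stop at genus where spacer matches are weak.

Then I'd enter each result as detected or not detected, ignoring band brightness. Linking any of them to ALS would need control tissue with similar postmortem handling.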